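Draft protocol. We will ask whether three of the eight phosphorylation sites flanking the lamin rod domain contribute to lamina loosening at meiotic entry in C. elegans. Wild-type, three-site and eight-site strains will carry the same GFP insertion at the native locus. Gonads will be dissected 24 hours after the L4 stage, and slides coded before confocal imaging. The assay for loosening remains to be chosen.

Comments. The usual objection is that GFP may disturb lamin, but all strains share the insertion, so the tag alone cannot explain a difference.

More important is that the mutation removes only some of the input. Wherever a small share of normal activity produces the entire outcome, contributing parts appear unnecessary. Badly impaired bacterial sensor kinases, for instance, can still control a reporter gene normally, and their weakness emerges when the enzyme is assayed directly.

Here five sites remain. If you choose the obvious assay, detergent extraction, their phosphorylation may be enough to release lamin, and you would dismiss the other three.

Extraction alone can pass a defective lamin as normal. A two-site mutant is stripped much like wild type, although it largely loses the inward redistribution seen at meiotic entry. Evidence is limited and no cutoff exists, so compare strains directly:

1. Divide each strain's gonads between no extraction and five minutes in 0.5% Triton X-100.
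2. In the unextracted set, image mitotic and crescent-shaped transition-zone nuclei in single equatorial planes, exposing until the interior exceeds background.
3. Subtract background and divide rim by interior intensity. For each gonad, divide the transition-zone mean by the mitotic mean.
4. Expect wild type below 1. If the three-site strain is reliably closer to 1, conclude that the sites contribute, even if it extracts normally.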